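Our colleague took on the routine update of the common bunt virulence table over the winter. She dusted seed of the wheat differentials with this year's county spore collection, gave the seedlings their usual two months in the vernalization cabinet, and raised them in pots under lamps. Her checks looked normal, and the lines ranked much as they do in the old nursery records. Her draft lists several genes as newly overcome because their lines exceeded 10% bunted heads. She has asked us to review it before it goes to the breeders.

Most people would first repeat the pot test with more plants. That would reproduce the same bias, since lengthy constant chilling and indoor growth can lift some lines over 10% without any change in the fungus. Her test cannot distinguish new virulence from a change of environment. Normal checks and familiar rankings do not help, as lines can keep their order while crossing the threshold.

We recommend replacing "newly overcome" with "unconfirmed" and taking the same collection outside. She should apply 0.75 g of spores per 100 g of seed and sow every differential and check in autumn, at a soil temperature of 5–10 °C. Each of two seasons needs at least two randomized blocks, with plots of some 140 plants. Passes are credible when about half or more of the susceptible check's heads are bunted.

The table should list a gene as overcome only after repeated field scores above 10%. The indoor effect is not well characterized, so she should also note which lines disagree between pots and plots.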